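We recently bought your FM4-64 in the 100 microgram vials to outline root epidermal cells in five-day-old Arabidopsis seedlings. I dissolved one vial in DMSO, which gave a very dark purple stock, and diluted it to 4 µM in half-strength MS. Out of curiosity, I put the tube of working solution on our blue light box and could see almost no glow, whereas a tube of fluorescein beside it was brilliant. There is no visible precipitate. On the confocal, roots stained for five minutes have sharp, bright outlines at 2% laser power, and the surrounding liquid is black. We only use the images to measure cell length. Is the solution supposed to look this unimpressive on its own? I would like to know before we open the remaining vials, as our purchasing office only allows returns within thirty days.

Yes, it is supposed to look like that. FM4-64 barely fluoresces in water and becomes bright when it enters a membrane, whereas fluorescein glows strongly in solution. The dark purple stock is normal too. Sharp outlines against black liquid at 2% laser power show that the dye is working well, so there is no reason to return it.

Keep the remaining vials dry, dark and stored as labelled until you need them. Freeze the DMSO stock in small aliquots at −20 °C and dilute it fresh each day. For cell lengths, carry on as you are, ideally imaging within 15 to 20 minutes of staining, as endocytosis gradually adds bright spots inside the cells.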